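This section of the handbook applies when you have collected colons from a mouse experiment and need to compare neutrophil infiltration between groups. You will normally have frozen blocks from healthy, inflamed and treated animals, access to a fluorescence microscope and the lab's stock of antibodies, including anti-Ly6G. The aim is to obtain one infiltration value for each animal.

1. Stain for neutrophil elastase, EpCAM and DAPI. Ly6G alone overcounts because distal colonocytes express it strongly without any inflammation. Isotype controls cannot correct genuine expression, and baseline subtraction fails because disease changes the amount of epithelium.
2. Try the panel on healthy proximal, healthy distal and inflamed tissue, adding Ly6G if you intend to use it. The evidence comes from small numbers of female BALB/c mice, so confirm the pattern with your clone and fixation.
3. Cut at a fixed distance from the anus, because epithelial Ly6G falls to little or none proximally.
4. Identify epithelial cells first, then count EpCAM-negative, elastase-positive cells. This exclusion matters most. Verify lobed or ring-shaped nuclei in a subset.
5. Score intraepithelial neutrophils and crypt abscesses manually, because adjacent signals overlap. With Ly6G-only slides, confine automated counting to lamina propria and submucosa.
6. Divide each animal's total by millimetres of muscularis mucosae examined, since oedema enlarges area.
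7. Confirm that healthy distal tissue scores almost zero. Unbroken rows of counted cells suggest misclassified epithelium.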